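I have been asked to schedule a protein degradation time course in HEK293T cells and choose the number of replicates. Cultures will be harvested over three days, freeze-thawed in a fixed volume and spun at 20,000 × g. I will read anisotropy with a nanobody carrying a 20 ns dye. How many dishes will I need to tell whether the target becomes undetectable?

Before counting dishes, I notice that my time points will differ in more than target, since the cultures keep growing. If something that accumulates also lifts the readout, later samples get a bonus that replication cannot average away. Mice with spinal injuries offer a comparison: the more pain-sensitive group can walk worse despite better motor capacity, probably because guarding is scored as weakness.

My equivalent of guarding is probe slowed by lysate. Later, denser samples could seem to retain or regain target, and I would underrate the degradation. A pilot on those samples would also give me the wrong basis for choosing replicates.

Clear freeze-thaw supernatant still holds DNA and RNA, the first suspects for such background, probably because they thicken it. So I will match cell concentrations and allow time for digestion: a Benzonase-type nuclease with 5 mM MgCl2, for 90 minutes at 37 °C before the spin. An immunoblot must show that the incubation itself costs no target, or I will try it colder. I will calculate the detection limit as 3.3σ/slope in digested knockout lysate, then choose the number of dishes from the variation among digested pilot cultures.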